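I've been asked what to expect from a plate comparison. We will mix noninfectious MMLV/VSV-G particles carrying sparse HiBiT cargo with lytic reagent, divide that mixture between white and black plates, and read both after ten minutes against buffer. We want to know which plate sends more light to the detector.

My blank lacks the carrier as well as the label. That arrangement normally lets the carrier's effects masquerade as the label's. Indeed, untagged particles of this type give lytic signal that buffer misses, so a good share of my light might have nothing to do with HiBiT.

But that misleads only if I attribute the light to the tag. I'm comparing how two plates collect light from one mixture, and they treat it alike whatever its source.

I expect white to read substantially higher, because its walls reflect light that black walls absorb. I'll load equal volumes, keep the reader settings fixed, subtract each plate's buffer wells and report the ratio.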